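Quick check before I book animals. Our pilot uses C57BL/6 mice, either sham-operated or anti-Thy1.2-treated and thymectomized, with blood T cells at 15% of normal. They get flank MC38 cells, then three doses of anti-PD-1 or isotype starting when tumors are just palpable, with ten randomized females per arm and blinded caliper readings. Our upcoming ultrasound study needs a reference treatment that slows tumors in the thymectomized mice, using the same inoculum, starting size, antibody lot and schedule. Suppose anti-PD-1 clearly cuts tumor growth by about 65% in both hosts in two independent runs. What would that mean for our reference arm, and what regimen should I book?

Anti-PD-1 works against MC38 in ordinary C57BL/6 mice because the tumor is immunogenic, responsive T cells are available, and treatment begins while the burden is small. Your thymectomized mice keep the first and last conditions, so the doubt is whether enough T cells remain. A blood count at 15% of normal does not mean that only 15% of antitumor capacity survives. Residual cells can proliferate in a lymphopenic host and expand in the tumor and draining node, and a short treatment need not depend on new thymic output.

More importantly, your supposed result tests that doubt directly. Each host has its own isotype comparison, so altered baseline growth after surgery or depletion would not explain the benefit. Randomization, blinded readings and two independent runs with ten mice per arm make chance or caliper bias an unlikely source of a 65% reduction. Lingering anti-Thy1.2 might have removed responding cells, but evidently would not have prevented efficacy under these conditions.

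Similar inhibition in both hosts would not prove that their immune responses are equivalent, or that the drug acts independently of T cells. Your reference arm needs neither claim. It only has to slow tumors reliably in the thymectomized host, and you are keeping the inoculum, starting size, antibody lot and schedule that established this. Ultrasound may give different absolute volumes from calipers, but should not erase an effect that large.

Anti-PD-1 would be a validated reference for your thymectomized mice. Book the same three-dose regimen at the pilot dose, starting when tumors are just palpable, with its isotype control in identically prepared females. I would be confident of clear growth inhibition again, though not necessarily exactly 65%.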